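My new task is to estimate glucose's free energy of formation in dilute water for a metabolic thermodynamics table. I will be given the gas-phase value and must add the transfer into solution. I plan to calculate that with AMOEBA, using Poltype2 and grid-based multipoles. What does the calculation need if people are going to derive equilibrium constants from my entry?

Any error in hydration passes undiminished into the aqueous formation energy. Poltype2's stock setting keeps only 70% of each hydroxyl oxygen quadrupole, which would put my entry about 4–5 kcal/mol above one based on the customary hydration value of −25.5 kcal/mol. That benchmark is itself open to question, so I should cite it explicitly.

Restoring the gas-phase quadrupoles shrinks the gap to around 1 kcal/mol. The price is poorer diffusion in concentrated solution, which I would check against measurements past 0.5 mol/kg. This table concerns dilute glucose, so I will restore them before running.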